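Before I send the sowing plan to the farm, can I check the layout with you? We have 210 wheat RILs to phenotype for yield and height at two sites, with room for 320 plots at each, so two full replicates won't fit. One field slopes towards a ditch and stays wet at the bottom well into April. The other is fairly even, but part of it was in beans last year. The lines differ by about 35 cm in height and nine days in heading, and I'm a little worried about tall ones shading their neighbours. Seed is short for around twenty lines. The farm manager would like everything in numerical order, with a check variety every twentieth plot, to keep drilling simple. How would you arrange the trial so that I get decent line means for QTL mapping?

I'd use a partially replicated design, randomised separately at each site, with every line at both sites where seed allows. Avoid numerical order, because it gives lines the same neighbours twice and can confuse field trends with genetics.

- At each site, sow 210 lines once, repeat 95 of them, and add five plots each of three checks, making 320. Include the parents as checks if possible.
- Repeat a different 95 at the second site, so all 190 lines with enough seed get three plots overall. The twenty short of seed get one per site. If necessary, sow them at only one site rather than reducing the seed rate.
- Generate a row and column layout, perhaps 16 by 20, in FielDHub or DiGGer, with duplicates and checks spread across the field.
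- On the slope, run blocks along the contour so each has similar wetness. Leave out the wettest strip if you can, even at the cost of some duplicates.
- In the other field, stay within one previous crop if possible. Otherwise, make the bean boundary a block boundary, with checks and duplicates on both sides.
- Shading is a fair concern over 35 cm. Use three height classes and restrict the randomisation so the tallest rarely adjoin the shortest. Don't put the classes in separate blocks, which could absorb height QTL effects. Harvest centre rows if practical, and sow guards around the trial.

The nine days in heading needs no special layout, but score it in every plot to help interpret yield QTL.

Analyse each site with a spatial model, such as SpATS, including previous crop where relevant. Fit lines as fixed to obtain means for mapping, and test neighbour height as a yield covariate. Map each site separately as well as combined.

The farm manager can still drill in numerical order: number the packets by plot and box them in drilling sequence. Agree the starting corner and direction of travel before packing.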